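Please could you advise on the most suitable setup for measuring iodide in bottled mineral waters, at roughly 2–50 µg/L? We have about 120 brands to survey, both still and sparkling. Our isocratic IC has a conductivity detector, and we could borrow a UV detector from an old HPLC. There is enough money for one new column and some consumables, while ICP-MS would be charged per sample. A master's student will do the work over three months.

Borrow the UV detector and measure iodide at 226 nm. It absorbs strongly there, while chloride, sulfate and bicarbonate barely register, so 2 µg/L is realistic even in most mineral-rich waters.

- Buy a column suited to polarisable anions, such as a 4 mm AS20 with guard, and start with about 35 mM sodium hydroxide at 1 mL/min. If your system is limited to carbonate, an AS22 is a reasonable alternative, with longer runs.
- Put the UV cell after the suppressor to protect it from alkali, keeping within the suppressor's backpressure limit.
- Inject 200 µL, increasing to 500 µL if needed, and calibrate from 1 to 100 µg/L with fresh standards.
- Degas sparkling waters by sonication, and analyse bottles on the day of opening.
- Run a blank, duplicate and spike every ten samples.

Have the student spend the first fortnight proving recovery at 2 µg/L in your most mineralised water. If the baseline is noisy, check the old lamp first. If sensitivity still falls short, send only the low samples for ICP-MS. The survey itself should take three or four weeks.

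Ozonated waters may contain iodine as iodate, which this method will miss. I would send 10–15 samples for ICP-MS as a cross-check, unacidified to avoid iodine loss. If total iodine is what you really need, get a quote for all 120 before buying the column.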